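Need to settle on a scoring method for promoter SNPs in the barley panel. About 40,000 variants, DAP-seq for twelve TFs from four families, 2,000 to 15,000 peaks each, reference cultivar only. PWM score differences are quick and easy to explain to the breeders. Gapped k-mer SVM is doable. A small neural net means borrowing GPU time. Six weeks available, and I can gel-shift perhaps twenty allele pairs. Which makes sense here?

I would use the gapped k-mer SVM for ranking and show the breeders the PWM logo wherever it explains the result. Your peak numbers suit an SVM, which captures flanking preferences that PWMs miss and runs on ordinary CPUs. A neural net is unlikely to gain enough to justify borrowing GPUs.

- In weeks one and two, train one LS-GKM model per factor on 100 to 200 bp summit windows, starting with the defaults (word length 11, seven informative positions). Match unbound, mappable negatives for GC and repeat content, or in barley you risk learning transposons. Build PWMs from the same peaks, and start preparing protein now.
- In week three, compare both methods by precision and recall on a held-out chromosome, keeping the PWM wherever the SVM is no better. Score alleles with deltaSVM and rank within each factor, since raw scores are not comparable between models. Require at least one allele to look bindable, then order probes.
- In weeks four and five, shift about eight pairs where both methods predict a large effect, eight where they disagree and four predicted to be neutral. Concentrate on two or three well-behaved proteins, using roughly 30 bp probes centred on the SNP and four or five protein concentrations, because saturation hides allelic differences.
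- Keep week six for repeats and reporting.

Having only the reference cultivar is fine for training, but do not restrict scoring to its peaks. Predicted losses are most credible inside a peak, whereas sites gained in other cultivars will often lie outside one. Relatives with similar motifs will also flag the same SNPs, so report those at family level.

Twenty pairs can expose a badly performing method but will not separate two close ones. If both the held-out test and the gels are about even, use the PWM for simplicity. Either way, you are predicting binding, so prioritize variants that also have expression or trait associations in the panel.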